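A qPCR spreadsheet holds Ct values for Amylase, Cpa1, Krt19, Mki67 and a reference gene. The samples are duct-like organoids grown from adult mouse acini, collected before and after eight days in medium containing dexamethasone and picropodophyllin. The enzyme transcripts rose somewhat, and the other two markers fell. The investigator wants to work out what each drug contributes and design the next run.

An endpoint transcript level reflects two successive processes: entry into the acinar program and subsequent maturation. Both drugs promote entry. After day 4, however, dexamethasone depresses Amylase and Cpa1, while picropodophyllin depresses at least Amylase. Continuous dosing therefore merges an early gain and a late loss into one number. Krt19 and Mki67 cannot separate these effects because they decline with either brief or sustained exposure.

Let E be day 8 enzyme expression after treatment on days 0–4 only. Keeping one drug for days 4–8 multiplies this by a factor f, giving E × f. The benefit of removing that drug is thus 1/f.

Each efficient PCR cycle doubles the product, so relative expression is proportional to 2^(−ΔCt), where ΔCt = target Ct − reference Ct. Dividing the pulse value by the add-back value gives:

Withdrawal benefit = 2^(ΔCt of add-back − ΔCt of pulse).

An add-back ΔCt one cycle higher means that withdrawal doubles expression. The ratio isolates the late effect only when early treatment is identical, which dictates the design.

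1. Distribute early-passage organoids among five groups in the same EGF-free differentiation base. Keep one group in base alone.
2. Give the other four 10 µM dexamethasone and 0.2 µM picropodophyllin on days 0 and 2.
3. Change the medium completely on days 4 and 6. Supply those four groups with neither drug, dexamethasone only, picropodophyllin only, or both.
4. Extract RNA from parallel wells on days 0, 4 and 8. Verify the day 4 steroid response with Fkbp5, Tsc22d3 and Sgk1.
5. Calculate each drug's day 8 ratio for Amylase and Cpa1, separately for each mouse.

The group withdrawn from both drugs should mature best, although incompletely. The size of its advantage is not well established, and this calculation does not show that four days is optimal. That requires varying the withdrawal day.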